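When recovery depends on the property being studied, what is recovered misrepresents the whole.

Bacterial films are measured by staining them and extracting the dye with ethanol. Treated films may retain more, possibly because their cells attach more densely, so the extract can conceal a real increase in staining.

Retinas are dissected and flattened for cell counting. This removes some of the outer edge, where cells are scarce, so the remaining tissue gives an inflated density and a reduced total.

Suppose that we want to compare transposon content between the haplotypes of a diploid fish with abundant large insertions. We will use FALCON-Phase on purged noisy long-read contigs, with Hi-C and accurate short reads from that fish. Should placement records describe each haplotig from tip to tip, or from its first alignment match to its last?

Defining boundaries by similarity excludes dissimilar material, which is what this comparison seeks.

| Case | Measured | Left out |
|---|---|---|
| Film | Extracted dye | Tightly held dye |
| Retina | Interior | Sparse edge |
| Genome | Aligned span | Divergent ends |

Transposons in those ends would go uncounted, understating the difference between haplotypes.

Choose tip to tip. The other choice is FALCON-Phase's default, and it can quietly remove tens of megabases. Have the placement script write zero as each placed haplotig's start and its full length as its end, retaining the alignment for location. Run Merqury on the input and on the combined phases, where few additional heterozygous read k-mers should be missing. Identify differing insertions by aligning unzip-style haplotigs to the phased primary assembly, since pseudohaplotypes substitute primary sequence where haplotigs are absent.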